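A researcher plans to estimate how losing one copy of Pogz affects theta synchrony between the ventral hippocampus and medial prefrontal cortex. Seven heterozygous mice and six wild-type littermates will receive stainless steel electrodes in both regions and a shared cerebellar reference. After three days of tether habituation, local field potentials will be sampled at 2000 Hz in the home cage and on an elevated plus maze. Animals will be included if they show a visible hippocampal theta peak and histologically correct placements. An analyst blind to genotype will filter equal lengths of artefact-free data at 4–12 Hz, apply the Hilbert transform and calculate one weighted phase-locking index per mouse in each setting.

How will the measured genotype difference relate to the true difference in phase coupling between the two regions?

If this gave a wrong answer despite good placements and clean traces, I would first suspect weaker theta in the mutants, because the inclusion rule checks only the hippocampus. Simply scaling down either signal leaves the index unchanged, since it is normalized. Theta would have to sink substantially relative to background activity in the same band before phase estimates deteriorated. Hippocampal theta is strong and screened for here. Prefrontal theta is weaker, but nothing given suggests a large loss specific to mutants.

Next I would suspect the shared reference, which puts a common signal into both channels. Taking the index to be the usual weighted measure based on the imaginary cross-spectrum, I expect that zero-lag contribution, like volume conduction, to create little spurious coupling. The cost is that a shift in the true lag towards zero could resemble weaker coupling. That would require a systematic genotype change in timing, which I have no particular reason to expect.

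I therefore expect the measured difference to follow the true difference in direction and to give a reasonable, though not one-to-one, estimate of the change in lagged theta coupling. Power spectra and mean phase lags from the same recordings would reveal either of the less likely exceptions.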